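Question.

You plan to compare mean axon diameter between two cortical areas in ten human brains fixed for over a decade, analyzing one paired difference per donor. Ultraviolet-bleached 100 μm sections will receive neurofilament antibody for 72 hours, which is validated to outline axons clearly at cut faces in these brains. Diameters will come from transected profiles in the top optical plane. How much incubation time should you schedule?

Model answer. Treating axons as independent replicates is the obvious worry, but the analysis already uses donors.

The plan does apply a probe once to thick, dense material, where buried targets may escape it. A greasy inhibitor can similarly look feeble against a transporter in artificial lipids, possibly because it penetrates them badly. In long-fixed brain, the core may stay dim unless primary is renewed for further 72-hour rounds, so deep structures get undercounted.

That error requires the core to contribute data. These sections may well have pale centers, but every measurement comes from the exposed face, where labeling is adequate. Filling the interior would change no diameter. Schedule the single 72-hour incubation, followed by the usual secondary.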